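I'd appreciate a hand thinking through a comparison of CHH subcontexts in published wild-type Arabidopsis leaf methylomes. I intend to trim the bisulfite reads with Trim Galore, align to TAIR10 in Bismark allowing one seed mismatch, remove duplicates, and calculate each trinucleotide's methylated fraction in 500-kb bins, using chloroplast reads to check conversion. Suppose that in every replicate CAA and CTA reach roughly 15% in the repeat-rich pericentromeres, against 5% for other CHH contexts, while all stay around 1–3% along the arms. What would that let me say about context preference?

Each cytosine first passes through bisulfite treatment, where it may convert, escape conversion or be lost on a broken fragment. Turning a true 5% into 15% would require roughly one in ten unmethylated CAA and CTA cytosines to escape selectively. That would also appear on the arms, where the entire signal is only 1–3%, and in chloroplast reads. Preferential recovery of methylated fragments during library preparation can inflate absolute levels, but each fragment carries several contexts, so it is unlikely to generate a threefold contrast.

After trimming, reads are placed, misplaced or discarded. Bismark aligns converted versions of reads and reference, which largely removes methylation state from the placement decision, and it drops ambiguous alignments. Reads from the most similar repeats are therefore left behind, as is much centromeric satellite sequence missing from TAIR10. Some reads from divergent copies will be misplaced, and a methylated CG or CHG could then be scored as CHH. To add ten percentage points, however, roughly an eighth or more of all CAA and CTA calls would need to come from such heavily methylated sites, while other contexts were spared. That is implausible across broad pericentromeric regions in reference-matched plants.

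Finally, deduplicated calls are pooled into bins, where a collapsed repeat with excessive coverage could carry undue weight. Each 500-kb bin contains thousands of sites per context, so this is more likely to produce isolated spikes than a consistent pattern across chromosomes. Capping coverage would readily expose it.

The result would support a real preference for CAA and CTA methylation, about threefold over other CHH contexts, in the mappable pericentromeric DNA of Arabidopsis leaves. It is consistent with CMT2 activity in heterochromatin, although wild-type profiles alone cannot identify the enzyme or establish its intrinsic specificity. The low arm averages do not exclude a similar preference within individual transposons there.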